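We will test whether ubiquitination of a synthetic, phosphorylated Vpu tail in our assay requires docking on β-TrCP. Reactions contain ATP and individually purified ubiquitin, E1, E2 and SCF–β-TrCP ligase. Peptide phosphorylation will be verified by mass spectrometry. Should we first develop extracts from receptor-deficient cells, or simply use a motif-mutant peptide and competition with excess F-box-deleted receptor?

Incomplete phosphorylation is the obvious hazard, and your mass spectrometry covers it. I also paused over using two treatments that deny access to one motif, since both can exclude other partners along with the intended one. In cells, that limits such evidence to motif dependence. Whether Vpu needs β-TrCP against tetherin varies between labs, and surviving siRNA doesn't decide it. A cellular claim would need checking by double knockout and add-back, comparing wild type with mutant.

The confusion, though, requires another possible partner to be present. You supply every protein in this tube, and β-TrCP is the only substrate receptor among them. Extracts would introduce the very unknowns that you now lack.

Take the second route. Run wild-type peptide, mutant peptide, and wild type with competitor over the same time course. If both treatments suppress ubiquitination, conclude that it requires docking on β-TrCP in this reaction.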